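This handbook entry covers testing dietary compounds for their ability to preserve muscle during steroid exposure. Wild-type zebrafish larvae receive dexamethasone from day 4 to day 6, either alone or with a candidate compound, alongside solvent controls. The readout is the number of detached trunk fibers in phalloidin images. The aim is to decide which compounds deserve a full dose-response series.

1. Establish damage with steroid alone before testing candidates. Larvae fixed at rest can look intact, probably because they move too little to tear weakened fibers, leaving nothing to rescue.
2. End dosing with 1 hour at 39 °C, with larvae awake and free to swim. This is the essential step, because heat drives activity and brings out detachment. Retain duplicates at 28.5 °C to show resting damage.
3. Tune the duration on spare larvae, since these conditions are not widely validated. Aim for mild damage with steroid and almost none with solvent. If nothing detaches, verify fbxo32 and trim63a induction in unheated siblings before heating longer.
4. Avoid warming larvae before dosing, because earlier heat can protect fibers.
5. Match well volumes and measure the medium's temperature so that all groups warm equally.
6. Watch the swimming, because a sedating compound could look protective.
7. Log deaths, then anesthetize and fix promptly. Earlier anesthesia would suppress the activity you need.
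8. Count coded samples to avoid bias, comparing each candidate with heated, steroid-only larvae. Describe hits as protective under heat challenge, since they might act on heat stress itself.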